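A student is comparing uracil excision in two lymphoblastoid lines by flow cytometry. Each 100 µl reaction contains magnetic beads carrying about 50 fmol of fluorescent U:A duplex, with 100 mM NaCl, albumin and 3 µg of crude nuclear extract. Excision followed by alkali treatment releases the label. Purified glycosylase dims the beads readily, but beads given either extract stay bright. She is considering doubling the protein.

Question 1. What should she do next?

She should add nonspecific competitor DNA to every sample and standard, starting with herring sperm DNA at 1 µg/ml. The beads carry almost the only DNA in the tube, so extract proteins probably cover it and keep the glycosylase out. Doubling the extract would supply more of those proteins, and salt and albumin cannot be trusted to stop them.

Question 2. How should she adapt the conditions to beads?

She should titrate competitor at her highest extract load and take the lowest concentration that gives maximal cleavage without changing the standards. She can then compare the lines at dilutions where calibrated activity is proportional to protein. In microwells without competitor, inhibition starts near 0.5 µg of extract, but that figure rests on limited evidence and may differ on beads.

Question 3. How can she tell covered substrate from inactive extract?

She should incubate beads with extract and then add excess purified glycosylase before the alkali. Less cleavage than on beads that never met extract points to inaccessible DNA. Ordinary standards miss this because they contain no extract proteins.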